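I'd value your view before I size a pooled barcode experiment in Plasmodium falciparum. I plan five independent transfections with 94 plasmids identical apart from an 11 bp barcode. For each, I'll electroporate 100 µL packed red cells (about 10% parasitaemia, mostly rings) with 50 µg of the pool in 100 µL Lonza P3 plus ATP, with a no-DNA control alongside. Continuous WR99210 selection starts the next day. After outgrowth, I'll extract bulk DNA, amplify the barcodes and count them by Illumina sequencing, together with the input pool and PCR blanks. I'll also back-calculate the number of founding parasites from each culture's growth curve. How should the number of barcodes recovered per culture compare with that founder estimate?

If I imagine this experiment being sized wrongly despite clean controls, the step I return to is equating one barcode with one founder. The no-DNA culture checks selection, the blanks check contamination, and the input checks representation. None shows how many plasmids entered each parasite, and bulk extraction erases that information.

Could multiple uptake be common when transfection is so inefficient? I think so. Fifty micrograms is roughly 10¹² to 10¹³ plasmids for about 10⁸ parasites, and the rare successful delivery can carry many molecules. P. falciparum also maintains episomes as multicopy concatemers, so several barcodes can persist in one lineage. Segregation will lose some from individual descendants, but the bulk culture can still retain them.

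I also distrust the precision of the growth calculation. Assuming fourfold growth per cycle when it is really 3.5-fold underestimates founders nearly fourfold over ten cycles, so the mismatch alone cannot measure uptake.

I expect recovered barcodes to exceed the founder estimate, plausibly severalfold, when founders number a few to a few tens. With many more founders, counts will saturate at 94. Before sizing the pool, I would clone parasites by limiting dilution and count barcodes per clone, since bulk diversity will probably overstate independent transfectants.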